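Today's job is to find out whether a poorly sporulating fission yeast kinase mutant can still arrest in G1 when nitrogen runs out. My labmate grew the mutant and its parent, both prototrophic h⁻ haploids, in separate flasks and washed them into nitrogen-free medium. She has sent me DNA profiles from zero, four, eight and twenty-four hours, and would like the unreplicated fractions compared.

I should go ahead with the standard analysis, gating single cells and comparing their 1C fractions over time. Mating-type mixtures would worry me if I were measuring meiosis in ade6-selected h⁺/h⁻ diploids, where cells that express just one type or that mate skew the peaks. Those call for H1Δ17 in both parents to prevent switching, plus double selection for distinct drug markers linked to mat1-P and mat1-M. Here each flask holds only h⁻ haploids. They lack mating partners, and starvation arrests them in G1 without a second mating type. Her strains suit the question.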